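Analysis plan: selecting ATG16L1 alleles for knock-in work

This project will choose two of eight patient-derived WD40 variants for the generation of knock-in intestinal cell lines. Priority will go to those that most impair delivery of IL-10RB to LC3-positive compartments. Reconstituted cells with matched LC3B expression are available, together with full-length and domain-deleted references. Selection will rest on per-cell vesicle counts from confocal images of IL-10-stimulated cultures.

Only cultures pretreated with bafilomycin A1 will inform selection. With ligand alone, the apparently transient encounter leaves all genotypes near background, and we would be choosing alleles on noise. Although the drug inhibits WD40-dependent lipidation driven by the V-ATPase, it makes WD40-dependent IL-10RB overlap visible.

We will begin with 75–100 nM for one to two hours, followed by 30 minutes with 50 ng/ml IL-10 in the continued presence of drug. Before testing variants, we will adopt the shortest exposure that clearly distinguishes the references.

The endpoint will be the proportion of each cell's receptor vesicles that carry LC3. Vesicle totals will be tabulated separately because domain loss also reduces them. Unstimulated, drug-treated wells and channel-shifted images will provide background checks.

Within each run, we will compute (variant − deletion)/(full-length − deletion), excluding runs whose references do not separate. The two alleles with the lowest reproducible scores will advance. Sensitivity to subtle defects is unproven, so close scores will count as ties, and a normal score will not establish that an allele is harmless.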